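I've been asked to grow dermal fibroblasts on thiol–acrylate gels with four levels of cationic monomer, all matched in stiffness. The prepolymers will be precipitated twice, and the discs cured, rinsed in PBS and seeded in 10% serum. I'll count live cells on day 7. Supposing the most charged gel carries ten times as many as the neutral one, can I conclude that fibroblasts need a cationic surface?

Most people would ask about mechanics, but the matched stiffness takes care of that. What bothers me is that all the serious cleaning comes before the material is made. Anything left over from making it goes into the assay, and a variant that merely offsets the harm will look essential.

Here the leftovers would be loose polymer or solvent. Glioblastoma cells can colonize rinsed neutral gels poorly, probably because of such residues, while high charge hides the problem. Cleaning the cured gels can close a gap this large. For fibroblasts that is only a suspicion, but I could be inventing a requirement, so my conclusion would cover only the gels as prepared.

To say more, I'll split every formulation, rinsing some discs and dialyzing others for several days against plenty of water, changed daily. The dialyzed discs get an hour in 70% ethanol, as does an extra undialyzed set. After PBS washes and equilibration in medium, I'll seed them together. If the cationic-to-neutral ratio falls toward one because the neutral gels improve, these cells don't need the charge.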